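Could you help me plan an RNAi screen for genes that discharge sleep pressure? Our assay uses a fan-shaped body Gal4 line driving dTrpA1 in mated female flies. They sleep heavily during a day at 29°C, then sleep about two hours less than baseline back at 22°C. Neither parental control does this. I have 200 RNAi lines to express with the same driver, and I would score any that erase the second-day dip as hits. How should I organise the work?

Most people would start crossing RNAi lines and ranking the dips. But many brain drivers also label the ventral nerve cord, which can produce the dip while brain neurons produce the sleep. You could spend months screening for cord genes, and parental controls would never warn you.

First, test the assay with and without tsh-Gal80, which represses Gal4 in the cord. Image GFP at identical settings to confirm that cord signal disappears and fan-shaped body signal stays. Run both versions and their parental controls together, using mated females and your usual lighting, through baseline, 24 hours at 29°C and a full recovery day.

For each phase, subtract the controls' change from baseline from the experimental change. Test directly whether Gal80 alters that effect.

If induction stays comparable but the dip vanishes, the dip needs tsh-expressing cells and is unsuitable for your screen. If both persist, screen with Gal80 included, treating homeostasis as possible but unproven. If both vanish, reconsider the driver. Evidence for this split is narrow, so let your pilot decide.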